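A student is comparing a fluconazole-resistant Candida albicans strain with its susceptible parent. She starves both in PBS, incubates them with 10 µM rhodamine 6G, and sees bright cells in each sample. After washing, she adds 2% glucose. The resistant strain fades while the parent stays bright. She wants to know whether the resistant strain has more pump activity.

**What should she measure first?** She should track cell intensity minus background over time, comparing each strain's signal loss with a glucose-free control.

**When would loading in buffer mislead her?** It would with a coumarin-tagged azole, which can leave susceptible cells dark unless they are loaded in rich medium. Her dye is rhodamine, which enters starved cells, and both strains began bright.

**Does the usual interpretation hold?** Yes. Faster glucose-dependent fading indicates greater efflux. She can keep her protocol and repeat it with independent cultures.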